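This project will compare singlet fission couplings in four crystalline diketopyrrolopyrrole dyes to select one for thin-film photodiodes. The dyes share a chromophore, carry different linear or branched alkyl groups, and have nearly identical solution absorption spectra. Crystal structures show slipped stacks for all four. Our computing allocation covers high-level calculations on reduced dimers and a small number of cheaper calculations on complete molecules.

Model selection will precede ranking. Matching spectra cannot justify removing the alkyl groups, because a chain lying over a neighbour's π core can alter the coupling without shifting excitation energies. In perylenediimides, the effect can reach roughly twofold and go either way. That expectation rests on limited calculations, so we will test our dyes directly and will not borrow perylenediimide slip thresholds.

We will first examine every intact dimer for chain atoms near the partner's core. Reduced models will retain the chains through those atoms, including contacting branches, at their crystal positions. Even ethyl will not be presumed sufficient.

For each packing with contacts, we will calculate the coupling of the reduced and complete dimers at the same inexpensive level, restoring carbons until they agree. Agreement between hydrogen and methyl versions will not count as validation, since both can omit the same contact.

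Production runs will use the accepted models, mix both charge-transfer configurations separately into the singlet and triplet-pair states, and cover both exciton combinations. Dyes whose couplings are not separated by clearly more than the residual truncation error will be reported as unresolved.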